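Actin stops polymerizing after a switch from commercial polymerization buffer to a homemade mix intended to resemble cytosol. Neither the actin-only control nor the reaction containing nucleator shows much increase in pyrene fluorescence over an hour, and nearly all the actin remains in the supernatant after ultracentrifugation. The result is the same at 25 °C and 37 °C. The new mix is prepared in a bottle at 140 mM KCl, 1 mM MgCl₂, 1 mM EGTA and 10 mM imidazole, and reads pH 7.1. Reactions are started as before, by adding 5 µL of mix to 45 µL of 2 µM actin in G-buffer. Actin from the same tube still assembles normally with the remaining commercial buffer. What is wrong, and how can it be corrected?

The homemade mix has been prepared at working strength but is being used as a 10× stock. Adding 5 µL to a 50 µL reaction gives only 14 mM KCl, 0.1 mM MgCl₂, 0.1 mM EGTA and 1 mM imidazole. Commercial polymerization buffer is normally a 10× concentrate, giving about 50 mM KCl and 1 to 2 mM MgCl₂ after dilution.

With so little salt and magnesium, nucleation is very slow and the critical concentration rises towards or above the 1.8 µM actin present. The diluted EGTA also cannot remove all the calcium in a typical G-buffer. This explains both the weak fluorescence and the lack of a pellet, and why neither warming nor nucleator helps.

To correct it:

- Prepare a true 10× stock containing 1.4 M KCl, 10 mM MgCl₂, 10 mM EGTA and 100 mM imidazole. Adjust the pH with all components present, and check that a tenfold dilution into G-buffer reads about 7.1 at the working temperature, since G-buffer is usually at pH 8.
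- Continue adding 5 µL to 45 µL of actin, mixing promptly. Keep the usual 0.2 mM or so of ATP in the G-buffer.
- For reproducible kinetics, convert the actin to its magnesium form first, using 0.2 mM EGTA and 50 µM MgCl₂ for two minutes. Treat all samples alike.

Confirm the fix by running actin alone with the new stock and the commercial buffer side by side. For a quicker check, supplement a failed reaction with concentrated KCl and MgCl₂ to about 140 mM and 1 mM, which should start assembly. If the new stock still fails, check the salt stocks and the final reaction pH.

The corrected curves may not match the commercial ones exactly, because salt and pH affect both spontaneous assembly and many nucleators, so run future controls in the new buffer. To mimic mammalian cytosol, use it at 37 °C, since salt weakens electrostatic binding and can mask nucleator activity that warmth and neutral pH together may restore. If the actin assembles but the nucleator adds nothing, check that it is active at 25 mM KCl.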